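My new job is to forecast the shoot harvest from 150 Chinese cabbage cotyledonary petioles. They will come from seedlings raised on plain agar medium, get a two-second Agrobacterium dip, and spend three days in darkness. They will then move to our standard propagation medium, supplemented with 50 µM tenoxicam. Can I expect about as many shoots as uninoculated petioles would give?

The protection arrives days after the insult. If a treatment works by preparing tissue, supplying it during recovery may rescue nothing, because the reaction has already happened.

That is probably the case with tenoxicam and the plant's defences, though the reason is unconfirmed. What is known in this crop is that it brings no benefit at shoot induction or co-cultivation. I should expect the full cost of infection, roughly 30–70% fewer shoots, so a forecast based on healthy petioles would leave us short.

I'll propose putting the 50 µM tenoxicam in the germination medium only. On limited evidence, that should add about a third to the infected yield, without necessarily restoring it. Infected explants also tend to need more NAA, so I'll test our level and several higher ones on dipped petioles, at constant cytokinin, and base the forecast on those counts.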